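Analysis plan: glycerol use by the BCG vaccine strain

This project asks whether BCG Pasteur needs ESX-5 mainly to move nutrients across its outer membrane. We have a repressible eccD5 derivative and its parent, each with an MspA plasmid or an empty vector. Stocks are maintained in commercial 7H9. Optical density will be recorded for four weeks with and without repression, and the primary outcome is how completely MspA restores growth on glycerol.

The primary comparison will use medium prepared with no added zinc or copper. At 7H9 levels, either metal can hold back an ESX-5 knockdown carrying MspA, so withholding only copper could still conceal rescue. Iron may be supplied if growth is weak.

We will screen for sensitivity by comparing the unrepressed derivative with and without MspA, because the porin-bearing parent can look healthy regardless. This behaviour is known from one M. tuberculosis strain and is only plausible in BCG, so we will also restore each metal singly at its 7H9 concentration.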